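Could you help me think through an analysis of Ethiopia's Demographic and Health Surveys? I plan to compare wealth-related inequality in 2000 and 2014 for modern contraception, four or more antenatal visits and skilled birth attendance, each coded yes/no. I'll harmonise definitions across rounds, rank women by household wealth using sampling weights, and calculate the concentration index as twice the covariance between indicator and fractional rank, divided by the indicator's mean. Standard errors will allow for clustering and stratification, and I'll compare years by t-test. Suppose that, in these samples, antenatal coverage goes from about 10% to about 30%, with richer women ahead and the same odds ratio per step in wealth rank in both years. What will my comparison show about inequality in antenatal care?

For a yes/no outcome, the concentration index cannot exceed one minus coverage, because a service that reaches more women cannot stay confined to the very richest. Your ceiling therefore drops from about 0.9 to 0.7. With an unchanged odds ratio, the index should shrink roughly in proportion, by a fifth to a quarter.

Your comparison will show falling inequality, possibly with a significant t-test, although wealth predicts the odds of antenatal care just as strongly as before. Report coverage by quintile alongside Wagstaff's index, which divides by one minus coverage and should barely move. Add Erreygers' index too, which should roughly double because the absolute gap between rich and poor has widened.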